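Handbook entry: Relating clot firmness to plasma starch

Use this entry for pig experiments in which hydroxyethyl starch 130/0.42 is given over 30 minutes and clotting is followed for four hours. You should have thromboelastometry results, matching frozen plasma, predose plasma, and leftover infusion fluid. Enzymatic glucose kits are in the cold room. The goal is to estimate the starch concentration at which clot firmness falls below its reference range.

Fit clot firmness against o-toluidine concentrations at every time, including the earliest. Enzymatic kits miss substituted glucose, and substitution does most of its rising during infusion, so kits calibrated on the fluid would put your threshold too low.

1. Treat plasma and fluid standards with hot alkali, precipitate with ethanol, hydrolyze in acid, and neutralize. Run both assays on each hydrolysate so that preparation losses are shared.
2. Check that the fluid's unsubstituted fraction is near 0.58, because this defines your starting point.
3. Confirm agreement using ice-cold predose plasma, spiked and processed at once. Never align the assays on the end-of-infusion draw, whose starch has already changed.
4. Calculate substitution as 1 − unsubstituted glucose/total glucose. For each dose, test the initial jump separately from later drift, since a flat series can hide a large early shift.
5. Fit the threshold using the measured o-toluidine values. Expect them to exceed enzymatic values by about 15–30% throughout, but do not simply multiply old results, because the evidence is too limited for a fixed factor.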